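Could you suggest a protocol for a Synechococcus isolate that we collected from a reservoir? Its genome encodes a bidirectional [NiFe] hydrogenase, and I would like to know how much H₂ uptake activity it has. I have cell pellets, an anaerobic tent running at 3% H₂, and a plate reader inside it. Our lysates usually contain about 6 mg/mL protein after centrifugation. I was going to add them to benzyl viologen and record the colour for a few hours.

Desalt the cleared lysate inside the tent, and then add fresh reduced glutathione to 2.5 mM before assaying it. Used directly, such lysates can give about half the attainable rate and level off in half an hour or so, even when handled anoxically. Your isolate could therefore look much weaker than it is.

Prepare anoxic 50 mM phosphate at pH 6.8 with 10% glycerol, and run 25 mL through a 5 mL desalting column. Put on 0.5 mL of lysate and elute the protein in roughly 2.5 mL. Determine protein on that eluate, then adjust it to 0.5 mg/mL as you add the glutathione. Make the stock that day, since it becomes inhibitory as it oxidizes.

Start each well by adding 20 µL of extract to 200 µL of H₂-equilibrated buffer at 30°C, with benzyl viologen at 1 mM after mixing. See whether also having 2.5 mM glutathione in the well steadies the trace. Collect about 200 minutes of readings at 545 nm, lowering the protein if they exceed the linear range. Standards reduced with titanium(III) citrate in matching wells give you absorbance per mM.

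Your activity in µmol H₂/min/mg equals (blank-corrected absorbance change per minute × 0.22 mL) ÷ (2 × absorbance per mM × mg protein per well). Because there may be a lag, quote it for the opening half hour, the fastest half hour, and 120–150 minutes. At 3% H₂, these rates may be below saturation.

The evidence comes from a single species, so divide your first lysate three ways: untreated, desalted only, and desalted with glutathione. Make sure that the dye is not reduced by glutathione alone or by an extract lacking hydrogenase. Test that extract on prereduced dye too, because reoxidation subtracts from your signal.

Even seconds in air can remove most activity. Reserve 10 mM glutathione for such accidents, and expect slow, partial recovery.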